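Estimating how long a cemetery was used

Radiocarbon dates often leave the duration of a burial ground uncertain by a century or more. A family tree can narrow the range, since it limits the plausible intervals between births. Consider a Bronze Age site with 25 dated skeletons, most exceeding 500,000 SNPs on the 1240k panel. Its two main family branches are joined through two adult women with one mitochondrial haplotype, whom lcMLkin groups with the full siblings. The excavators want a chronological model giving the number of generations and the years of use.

The model will treat the tree as fact, so verify the link between the branches first. If the women are mother and daughter, calling them sisters shifts one whole branch by a generation, roughly 20 to 30 years. Their label depends on k0, the genomic fraction with no allele identical by descent, ideally zero for parent and child and about 0.25 for siblings. lcMLkin can overestimate it enough to confuse the two even in well-covered samples. Neither the frequency nor the cause is established, and a wrong tree may look consistent, so the following checks should be routine.

1. Impute each sample above about 500,000 SNPs individually with GLIMPSE, and apply ancIBD. For every pair, graph the number of segments longer than 12 cM against their combined length. A few very long segments covering nearly all the autosomes indicate parent and child. More numerous segments covering about three quarters indicate siblings.

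2. Using unimputed pseudo-haploid calls, divide mismatches by overlapping SNPs in 1 Mb windows along each chromosome. Let b be the site's mean for unrelated pairs. Both relationships average 0.75b, but only siblings have extended stretches at b and 0.5b as well.

3. Smooth or merge windows until sqrt(p(1−p)/n) is well below 0.25b, where p is the window's rate and n its SNP count. Judge the profile against secure examples of each relationship at comparable coverage.

4. Adopt the result over k0 when segments and profiles agree. With conflicting or sparse data, record the pair as first-degree, type unresolved.

5. Assign siblings to one generation and parent and child to consecutive ones. Absent inbreeding, the child is related to both parental families, while each parent is unrelated to the other's. Death before puberty excludes parenthood, but adult ages give no direction.

6. Confirm that the tree predicts all other pairwise sharing, and inspect runs of homozygosity for inbreeding that would alter those predictions.

Only then fit the dates. Where type or direction remains open, model each permissible tree and report the duration under each.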